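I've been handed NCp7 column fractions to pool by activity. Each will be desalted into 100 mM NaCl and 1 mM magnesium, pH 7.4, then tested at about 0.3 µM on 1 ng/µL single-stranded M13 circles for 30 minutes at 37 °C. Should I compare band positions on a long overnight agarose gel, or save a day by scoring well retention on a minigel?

Unequal elution salt would be the obvious worry, but desalting removes it. The shortcut, though, equates activity with immobilising a large, open coil. An agent that cinches coils individually can make them more mobile, and may trap them only once they stick to each other.

At one NCp7 per ten nucleotides, my good fractions should mostly cinch single circles. Their wells could be empty, and I'd discard them in favour of whatever happened to clump DNA.

I'll take the long gel, because active NCp7 near saturation drives dilute circles in magnesium ahead of free DNA. Retention reports aggregation, which even a mutant unable to bind zinc can cause. I'll test each fraction at 0.15, 0.3 and 0.6 µM beside DNA alone, using 25 cm of 1% agarose in 0.5× TBE at 3 V/cm for 17–18 hours. After staining, I'll pool those that advance the band before they begin to smear it.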